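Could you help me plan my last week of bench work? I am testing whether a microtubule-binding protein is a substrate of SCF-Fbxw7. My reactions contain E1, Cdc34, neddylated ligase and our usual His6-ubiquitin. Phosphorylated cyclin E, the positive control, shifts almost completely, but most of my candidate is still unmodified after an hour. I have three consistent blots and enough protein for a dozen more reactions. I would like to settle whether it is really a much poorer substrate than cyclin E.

Two substrates of one ligase can respond very differently to a His6 tag on ubiquitin, with one barely modified and the other unaffected. Cyclin E therefore shows that your enzymes work, but cannot show that your candidate had a fair test.

Spend eight reactions on both proteins, with His6-tagged or untagged ubiquitin, with and without ligase. Match the ubiquitin concentrations and keep Cdc34 throughout. Sample at 0, 2, 5, 15, 45 and 90 minutes, and probe for each substrate. From unsaturated images, calculate the fraction of the starting unmodified band that has disappeared, then compare initial ligase-dependent rates.

Should untagged ubiquitin help only your candidate, discard the old comparison and report the untagged rates. A similar gain for both points to a general fault in the tag or stock. If neither gains, use the remaining material to investigate another E2, folding, binding and priming phosphorylation.

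Evidence for this selective effect is limited, so rescue is far from certain. Wait for the result before calling the protein a poor substrate.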